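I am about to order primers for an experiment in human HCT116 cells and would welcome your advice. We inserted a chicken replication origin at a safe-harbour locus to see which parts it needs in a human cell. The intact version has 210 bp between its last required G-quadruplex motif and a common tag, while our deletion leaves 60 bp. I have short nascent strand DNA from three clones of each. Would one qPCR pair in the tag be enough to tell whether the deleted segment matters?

Order two pairs, placed so that each construct is measured equally far from its G4. With a single pair, the deletion gains a 150 bp advantage in proximity. Even long nascent strands give a peaked signal, and that shift could inflate enrichment roughly twofold, hiding a true loss of activity.

Count from the last required motif's 3′ end, downstream along the G-rich strand. For a midpoint distance of 330 bp, subtract the intervening length. This centres the intact construct's amplicon 120 bp into the tag and the deletion's 270 bp in. Keep both insert-specific and matched within about 20 bp.

Calibrate each pair against its line's genomic DNA. Normalise to a strong endogenous origin from the same preparation, adjusting for copy number, and check background about 5 kb away.

Support for the twofold figure is sparse, so test both pairs on every clone and graph enrichment by distance, adding positions if needed. Trust a difference that persists at several matched distances. If the peak moves or spreads, avoid ranking the origins from one amplicon.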